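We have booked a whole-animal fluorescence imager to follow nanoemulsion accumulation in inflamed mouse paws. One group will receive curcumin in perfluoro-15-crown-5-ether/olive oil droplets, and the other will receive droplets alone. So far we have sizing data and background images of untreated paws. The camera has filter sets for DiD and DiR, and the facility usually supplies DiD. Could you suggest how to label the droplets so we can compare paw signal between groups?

Start with DiR, and image both preparations side by side before dosing any animals. Curcumin reduces DiD's output when the two occupy the same droplets, despite absorbing at much shorter wavelengths. DiR, though chemically very similar, appears to escape this. The loss arises in the formulation, so a camera will register it just as a plate reader would. With DiD, equal accumulation could look like poorer delivery or reduced inflammation in the treated group.

Make the curcumin and control emulsions with matching dye concentration, oil, cosolvent and processing. Resuspend them and fill a black plate with triplicates, from undiluted to 1:16 in twofold steps with water, plus blanks. Image with identical filters and exposure, avoiding saturation. For each dilution, take (curcumin signal − blank)/(control signal − blank).

Proceed if this ratio stays at 1 within the spread of independently made batches. If it does not, build a calibration for each preparation.

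This dye preference comes from very few formulations and may not carry over into tissue, so confirm important group differences with fluorine NMR of excised paws.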